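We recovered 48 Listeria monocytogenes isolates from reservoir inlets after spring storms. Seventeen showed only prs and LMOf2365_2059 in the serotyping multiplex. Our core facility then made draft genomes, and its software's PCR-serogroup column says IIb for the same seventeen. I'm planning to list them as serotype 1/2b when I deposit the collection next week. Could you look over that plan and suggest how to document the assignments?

Your genomes can settle this, but that column cannot. The software searches for the same markers as your primers, so agreement is expected even when the serotype is wrong. Two groups present in surface water score as IIb without being 1/2b, 3b or 7. One is 4b of sequence type (ST) 782, where LMOf2365_1900 is absent. The other comprises 1/2a strains that lost lmo0737 and gained LMOf2365_2059, including members of ST1055, ST1492 and ST1494.

Run core-genome multilocus sequence typing on the seventeen alongside references of known serotype, including ST782. Assign each according to the references it clusters with. A lineage II placement argues against 1/2b and usually points to 1/2a here. A lineage I placement needs the clone identified, because both ST782 and genuine 1/2b belong there. Send any isolate without close references for full O and H serology.

Where the answer contradicts the bands, trust relatedness or serology, and inspect the marker's flanking genes to distinguish deletion from an assembly gap. Deposit the PCR profile, serotype and supporting method as separate fields, marking unresolved serotypes as unconfirmed.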